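This method is for ranking protein pairs in a split-intein luciferase interaction screen where expression varies widely. The usual correction divides each pair's signal, S, by B × P, where B and P are the bait and prey signals, each measured with a tag-only partner. In transiently transfected HEK 293T cells, this overcorrects pairs with high tag-only signals and ranks little better than raw signal. Division assumes that background rises tenfold for every tenfold rise in B × P, whereas it rises only about fivefold.

Background probably grows with expression because residual affinity between the intein halves lets spliced product accumulate. The less than proportional rise could reflect splicing that departs from mass-action kinetics, or it could come from the measurement, such as a luminescence floor or saturation. In either case, correct for it with a line fitted to non-interacting pairs.

One workable design uses about 80 presumed negatives, made by recombining baits and preys into pairs unlikely to interact. Measure them in triplicate in the same experiment as the candidates, known positives and a tag-only control for every protein. Choose negatives that span the candidates' range of B × P.

Using only the negatives, fit log S = α + β·log(B × P), estimating both coefficients for your own screen. Then calculate score = log S − α − β·log(B × P) for every pair and rank from highest to lowest. With base-ten logarithms, zero means expected background and one means tenfold above it. One way to set a cutoff is to take the negatives' 95th percentile, for roughly 95% specificity.

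Check that negatives held out of the fit give a level band of scores against log(B × P), and flag candidates outside the calibrated range. If the fit is weak or curved, check readout linearity and measure expression directly.

The fitted score separates known interactions from negatives better than raw or divided signal in transiently transfected HEK 293T cells, with the bait tagged at its C terminus and the prey at its N terminus. Even so, expect to miss about half of true interactions at a cutoff that excludes every negative. With other tag orientations, cells, inteins or expression methods, include negatives and fit the line anyway. Simple division is adequate when β is near one.

For compound dose-response work on one fixed pair, one option is to skip the line and scale between uninduced and induced, untreated wells. That scaling leaves compound effects on expression, viability and luciferase uncorrected, so run an unrelated pair alongside.

When ranking many different pairs, default to fitting the negatives and scoring each candidate by its distance above their line.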